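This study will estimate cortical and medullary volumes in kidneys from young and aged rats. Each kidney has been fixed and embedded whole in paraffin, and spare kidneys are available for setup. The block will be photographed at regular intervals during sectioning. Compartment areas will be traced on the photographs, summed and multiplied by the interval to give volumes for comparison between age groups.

Frontal photographs would include uncut tissue and distort areas. We will begin with lamp and camera opposed at Brewster's angle, approximately 57° from normal, through an s-passing polarizer. Because exact alignment favors blade marks over anatomy, the lamp alone will then be shifted a few degrees, with the polarizer retained. Among several offsets, we will adopt the one best separating the compartments, rejecting any that reveals subsurface tissue. Labels will follow morphology, since relative brightness may reverse. The evidence comes only from brain, so we will first verify boundaries against stained sections from spare kidneys.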